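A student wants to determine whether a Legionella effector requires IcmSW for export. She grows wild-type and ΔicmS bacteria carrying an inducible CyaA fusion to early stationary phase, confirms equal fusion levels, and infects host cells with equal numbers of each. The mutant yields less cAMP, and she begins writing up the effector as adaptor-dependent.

**1. Do her matched cultures justify that conclusion?**

They do not. On reaching stationary phase, only the mutant degrades the coupling protein DotL, which reduces export of independent effectors too.

**2. What should she change?**

She should start induction in early exponential phase and harvest about 2.5 hours later, in late exponential phase, before DotL falls. Growing bacteria already have a working Dot/Icm apparatus.

**3. What would then support dependence?**

Her effector should remain poorly exported by the mutant, while an independent control such as RalF reaches wild-type levels.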